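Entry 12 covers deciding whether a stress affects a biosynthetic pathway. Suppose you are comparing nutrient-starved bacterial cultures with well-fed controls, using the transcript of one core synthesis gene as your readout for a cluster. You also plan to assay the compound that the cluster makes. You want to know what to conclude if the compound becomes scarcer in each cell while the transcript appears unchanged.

Conclude only that you detected no change in that transcript. It does not follow that the pathway ignores the stress or is controlled after transcription. Nitrogen withdrawal in one cultured *Microcystis* strain reduces microcystin per cell while RNA-seq counts decrease for some synthesis genes, show no clear movement for others and increase for several tailoring and transport genes. In other systems, agreement has to be checked.

To resolve the question, grow three stressed and three control cultures. At the same hour each day, take RNA, product per cell and an indicator of stress. Carry on through recovery, since a gene can still read low once the product is back. Quantify all cluster genes individually by strand-specific RNA-seq, which keeps antisense RNA out of the mRNA totals. This is a heavy schedule, and it has not been tested against lighter ones.

If the genes disagree, that alone will not tell you why. Internal promoters and uneven RNA decay are among the unconfirmed possibilities. Present each gene's time course next to the product, and base any pathway statement on the full set.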